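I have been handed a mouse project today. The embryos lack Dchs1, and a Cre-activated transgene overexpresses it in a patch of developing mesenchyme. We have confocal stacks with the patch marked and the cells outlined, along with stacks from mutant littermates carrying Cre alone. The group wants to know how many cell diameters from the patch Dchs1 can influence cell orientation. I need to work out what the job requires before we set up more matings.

I could report the farthest cells that differ from the littermates, but those cells might shift without receiving any signal, perhaps because the patch distorts the tissue. I need to see what this transgene does when signalling is impossible.

Dchs1 binds Fat4, so I will request Fat4 mutants with the same Cre and transgene, on a matched background. That cross matters more than a wild-type positive control. I also need Fat4 mutants with Cre alone, because the two mutants may start with different orientations.

I will count distance along cell outlines and score alignment blind. At each distance I will calculate (Dchs1 mutant with transgene − its baseline) − (Fat4 mutant with transgene − its baseline), with a confidence interval across embryos. The range is the farthest distance with a clear excess, provided the intervening cells also respond.

I should confirm that cells touching the patch show no clear response in Fat4 mutants, and check whether distant cells track their nearer neighbours. The subtraction assumes similar nonspecific effects in both mutants, which I have not established in mice. Wide intervals would leave weak spread possible.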